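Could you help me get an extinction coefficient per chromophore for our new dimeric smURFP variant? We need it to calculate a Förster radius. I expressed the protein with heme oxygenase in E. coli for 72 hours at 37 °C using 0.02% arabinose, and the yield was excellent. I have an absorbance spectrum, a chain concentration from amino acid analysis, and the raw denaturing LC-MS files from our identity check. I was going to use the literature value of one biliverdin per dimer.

Establish the loading first, because it changes with induction. Expression this strong may leave around four chains in five empty. The literature ratio would then make your coefficient two- to threefold too small and shorten the calculated radius.

1. Reopen the MS files. Sum across the elution of the bare chain (apo) and the form about 583 Da heavier (holo), then deconvolute. Assuming comparable ionization, occupancy is f = holo/(apo + holo).
2. Express again at 0.002% arabinose and remeasure. Slower synthesis probably lets biliverdin supply keep pace, so expect most chains to fill, often both in a dimer.
3. Bring that batch close to saturation by shaking 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel, then redetermine f, absorbance and concentration.
4. Use ε = A/(f × c × l) in your overlap integral, with c the chain concentration and l the path length.

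The evidence for these loading estimates is thin and your variant may differ, so rely on your measured f.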